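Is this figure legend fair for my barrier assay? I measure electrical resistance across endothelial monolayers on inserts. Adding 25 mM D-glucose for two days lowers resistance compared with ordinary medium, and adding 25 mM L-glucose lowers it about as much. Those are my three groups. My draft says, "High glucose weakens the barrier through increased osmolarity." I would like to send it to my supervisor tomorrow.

Both solutes you added are reducing sugars, so they share chemistry as well as osmolarity. L-glucose tests the need for metabolism, but it can be active itself, which leaves your cause unresolved. Rerun all three groups beside inserts given 25 mM sorbitol, which is nonreducing. Estimate each glucose's difference from sorbitol with a confidence interval. A similar drop with all three supports your legend. A larger drop with both glucoses favors an effect of glucose itself, independent of metabolism. For tomorrow, write only that both forms lowered resistance.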